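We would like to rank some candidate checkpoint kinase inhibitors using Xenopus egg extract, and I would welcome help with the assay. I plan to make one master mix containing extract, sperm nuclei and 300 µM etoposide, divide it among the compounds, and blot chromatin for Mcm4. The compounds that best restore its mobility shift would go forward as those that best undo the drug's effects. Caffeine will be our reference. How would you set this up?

Leave etoposide out of the master mix, and add it after about 30 minutes at 23 °C, when microscopy shows nuclei. Present from the outset, it traps topoisomerase II on decondensing sperm, stunts nuclear growth and reduces bound Cdc7. Blocking the checkpoint will not repair that loss. Your assay window would probably depend on both this kinase shortage and checkpoint recruitment of the phosphatase PP1.

Expect late etoposide to leave the Mcm4 shift roughly normal, because Cdc7 usually outpaces PP1. You will therefore need a separate checkpoint readout, such as Chk1 phosphorylation.

To keep Mcm4 as your readout, replace etoposide with 100 µM aphidicolin plus enough PHA-767491 to inhibit Cdc7 only partly, titrating around 0.75 µM. The shift should nearly vanish and return with 5 mM caffeine. Divide each band into equal upper and lower halves, and rank compounds by 100 × upper signal / total signal.

Not every lab sees the same behaviour. Before screening, compare etoposide at 0, 15 and 30 minutes in your extract, with and without caffeine, and check nuclear size and Cdc7.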